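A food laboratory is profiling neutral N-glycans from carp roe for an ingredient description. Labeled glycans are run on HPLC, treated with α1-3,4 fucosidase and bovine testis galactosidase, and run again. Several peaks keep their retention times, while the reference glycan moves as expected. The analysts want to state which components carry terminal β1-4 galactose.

A peak shifts only if an enzyme removes something. Galactose linked β1-4 to another galactose, as in zebrafish eggs, resists the bovine enzyme and blocks removal of the antenna's fucose. Capped and galactose-free glycans therefore both predict an unchanged peak, even with a working reference. Separating them requires a measurement on which they differ. Since carp may or may not share this cap, count surplus hexoses by LC-MS, then establish linkage by structural analysis or a β1-4-specific enzyme proven on known Galβ1-4Gal. Until then, report "resistant, unresolved."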